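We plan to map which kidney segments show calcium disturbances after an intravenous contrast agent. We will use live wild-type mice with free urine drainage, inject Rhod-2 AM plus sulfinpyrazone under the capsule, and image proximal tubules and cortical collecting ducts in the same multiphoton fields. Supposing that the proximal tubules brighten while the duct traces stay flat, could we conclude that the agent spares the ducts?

Best answer: Most people would ask whether the ducts pump the dye out, but you include sulfinpyrazone to inhibit that export.

I would look at how you rely on one application to reach two different structures within solid tissue. Wherever a method depends on getting through surrounding material, the least accessible targets tend to register as negative. Kidney stone cultures illustrate this: lightly ground stones can seem sterile, probably because microbes remain inside the chunks and never reach the plate.

Your duct cells are the potentially hidden population. Subcapsular Rhod-2 AM loads proximal tubules and leaves ducts almost unlabelled, with or without sulfinpyrazone. Poor access is the likely reason, though it is unproven. You would get flat traces whatever the contrast agent did, and might declare an affected segment safe.

Load the ducts by micropuncture, infusing into a distal tubule or nearby interstitium. Try about 10 µM, wait about 30 minutes, and confirm cytoplasmic labelling in the ducts themselves. Finish with local ATP before calling any cell unresponsive. Once loaded, freely flowing ducts can produce roughly threefold peaks on their own, which you could misread as toxicity. Match the lengths of your baseline and exposure recordings, and compare the changes with vehicle-injected mice.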